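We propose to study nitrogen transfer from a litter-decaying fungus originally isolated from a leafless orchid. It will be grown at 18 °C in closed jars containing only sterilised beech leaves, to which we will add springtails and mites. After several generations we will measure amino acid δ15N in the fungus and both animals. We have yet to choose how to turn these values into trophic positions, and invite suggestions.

The customary calculation subtracts phenylalanine from glutamic acid, so it depends on one compound staying steady along the chain. Whenever a consumer raises such a baseline, its feeding level is understated. Your fungus brings this to mind because plants that live on fungi can carry phenylalanine 11–20‰ above their partner's, with little change in glutamic acid. They look autotrophic unless each amino acid is compared separately with neighbouring autotrophs and the fungus.

That distortion requires a fungus-fed plant somewhere in the chain, however, and your jars contain none. The orchid merely supplied the isolate. Everything eating the fungus is an animal, in which glutamic acid rises about 7–8‰ per step and phenylalanine barely changes.

Use the ordinary equation, trophic position = (glutamic acid − phenylalanine + 8.4)/7.6 + 1, and compare the animals' positions across replicate jars.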